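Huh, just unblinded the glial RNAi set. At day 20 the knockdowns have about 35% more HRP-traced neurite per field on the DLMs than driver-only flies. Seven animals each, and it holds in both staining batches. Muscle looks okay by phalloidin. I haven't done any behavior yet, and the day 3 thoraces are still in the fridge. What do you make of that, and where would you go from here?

It looks worth pursuing, and my best guess is that the terminals are overgrown, either from development or through adult sprouting. They may also be deteriorating, because DLM arbors can lengthen while losing synapses, and HRP labels the membrane either way. It could also be protection, if controls are losing branches by day 20, or poor glial clearance leaving HRP-positive debris that gets traced as neurite.

Stain the day 3 thoraces next, blinded and ideally alongside spare day 20 samples, since storage can weaken the signal. Add Synapsin and postsynaptic dPak at both ages, identify boutons by HRP alone, and score the percentage positive for each, with thresholds from young controls. A steeper fall than in controls supports a synaptic maintenance defect, however long the arbor. If the excess length is already there at day 3, it's probably developmental. If the genotypes start equal and the knockdowns gain, that suggests sprouting, whereas if the controls decline, it suggests failed clearance or, provided the markers hold up, protection.

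Meanwhile, go back to your stacks and compare branch points, disconnected fragments and fibre width. Continuous extra branches favour growth, and beaded fragments favour debris. Smaller fibres can look healthy by phalloidin while packing the same arbor into less area. Report raw bouton counts as well as density, since elongation alone lowers density.

I'd also set up crosses now for an RNAi-only control and a second, non-overlapping hairpin, because driver-only flies don't cover insertion, background or off-target effects. Aim for ten to twelve animals each and flight test them before dissection, since neither length nor markers establish function. If day 3 already differs, use tub-Gal80ts, rearing at 18°C and shifting to 29°C after eclosion, to test for a separate adult role.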